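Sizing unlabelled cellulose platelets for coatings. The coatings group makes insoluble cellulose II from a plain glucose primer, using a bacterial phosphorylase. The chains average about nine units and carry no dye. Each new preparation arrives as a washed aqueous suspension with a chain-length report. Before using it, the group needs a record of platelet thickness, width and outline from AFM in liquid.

1. Prepare the first batch on both fresh mica and graphite, treating mica as the likely choice. Shorter p-nitrophenyl chains give stiff sheets on mica but soft, round, poorly imaged features on graphite. That knowledge is limited and may not carry over to unlabelled chains.
2. Apply 60 µL at 4 mg/mL per 1 cm² and air-dry for 16 hours. This works for the labelled material, while dilute, never-dried deposition remains untried.
3. Rinse with deionised water, remove droplets with gentle carbon dioxide, and let a hydrophobic border set. The border retains the 220 µL of 50 mM sodium acetate, pH 5.0, that you add next.
4. Tap lightly with a soft probe, because the tip can push platelets around.
5. Choose the support by agreement of trace with retrace and by stable outlines on rescanning. Do not choose by height, which can be near the expected 0.5 nm × 9 = 4.5 nm even when outlines are unreliable.
6. Keep that support for later batches and profile only isolated platelets, since overlaps inflate thickness. Record the support and the drying, because the dimensions may depend on both.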